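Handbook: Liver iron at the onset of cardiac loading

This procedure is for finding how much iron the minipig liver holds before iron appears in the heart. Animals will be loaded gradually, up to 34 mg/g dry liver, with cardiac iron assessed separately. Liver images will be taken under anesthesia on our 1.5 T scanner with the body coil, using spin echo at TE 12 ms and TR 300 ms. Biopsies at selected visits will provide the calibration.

Dividing liver signal by muscle signal weakens the fit to biopsy in minipigs under these conditions, on one 1.5 T scanner at any rate. At TR 300 ms, expect that usual scaling correction to cost roughly 0.2 in R².

1. Fix the scanner, coil and gain, because a calibration in arbitrary signal units belongs to one setup.
2. On one slice, draw 10 × 10 mm regions in homogeneous liver and paraspinal muscle. Avoid vessels and artifacts, which distort the means.
3. Fit ln(biopsy iron) = a + b × mean liver signal. Leaving muscle out preserves the precision needed to locate the onset.
4. Fit the ratio too, using several sessions, and compare prediction errors with each pig withheld in turn. This stops an animal's own biopsies from flattering its predictions. Switch to the ratio if it predicts at least as well, or if both tissues shift together between sessions.
5. Scan a phantom at each visit, since drift could pass for changing iron.

With steady scaling and smaller errors, report the level preceding cardiac loading from the liver-only curve.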